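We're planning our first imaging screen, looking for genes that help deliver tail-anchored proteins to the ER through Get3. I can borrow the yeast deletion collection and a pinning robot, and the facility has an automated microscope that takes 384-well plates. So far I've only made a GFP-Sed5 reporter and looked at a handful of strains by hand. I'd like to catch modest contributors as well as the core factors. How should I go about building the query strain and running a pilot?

I'd cross a two-colour reporter into the collection by synthetic genetic array (SGA) and pilot one plate. Sed5 normally sits in Golgi puncta, while get mutants show cytosolic signal and aggregates, so counting spots alone will mislead.

1. Start with a MATalpha SGA strain such as Y7092. Integrate GFP-Sed5 at a neutral locus with natMX and a moderate promoter, since overexpression is toxic. Keep GFP N-terminal and native SED5 intact.
2. Add a red Golgi marker that isn't tail-anchored, such as Anp1-mCherry, with its own selection.
3. Cross to get1, get2 and get3 deletions as strong controls, get4, get5 and sgt2 as generally milder ones, and his3 as neutral. Scatter replicates among about 100 random deletions.
4. Image log-phase cells at 30°C in low-fluorescence medium on concanavalin A-coated glass, at 60x. Collect at least 200 cells per well on three separate days.
5. Score the fraction of GFP in the Golgi per cell, normalised to each plate's neutral wells.

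Get3 is reused, so spare capacity could hide modest contributors. Pilot a second query with Get3 lowered by a weaker promoter, checking that the protein drops on a blot while Sed5 still looks normal. This may not help for Get3, so keep it only if the milder controls separate better.

Scale up once the milder controls separate reproducibly from neutral. If they don't, try 37°C or a sensitised sgt2 deletion background. Retest hits in fresh strains with an ER-resident tail-anchored reporter, such as Sbh2, to exclude Golgi trafficking defects. Essential genes will need a DAmP or temperature-sensitive collection.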